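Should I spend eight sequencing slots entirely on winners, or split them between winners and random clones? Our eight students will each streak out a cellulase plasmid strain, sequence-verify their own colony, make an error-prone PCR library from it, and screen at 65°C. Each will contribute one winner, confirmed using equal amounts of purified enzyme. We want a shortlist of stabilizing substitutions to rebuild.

Many would suspect that your winners merely express better, but comparing equal amounts of enzyme removes that worry. The subtler issue is whether agreement could come from one hidden fault, as when two antibody stains miss the same mouse protein, possibly because its shape hides both targets. Within one library, a minor template variant can take over before selection and leave a neutral mutation in every winner.

For that to explain recurrence, the winners need a shared template prep or library. Yours come from separately verified colonies and separate reactions, so a variant that sweeps one student's library won't be inherited by the other seven.

Use all eight slots on winners. Put substitutions found by several students first, followed by different changes clustered in one region, and rebuild them individually for comparison with the parent at 65°C.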